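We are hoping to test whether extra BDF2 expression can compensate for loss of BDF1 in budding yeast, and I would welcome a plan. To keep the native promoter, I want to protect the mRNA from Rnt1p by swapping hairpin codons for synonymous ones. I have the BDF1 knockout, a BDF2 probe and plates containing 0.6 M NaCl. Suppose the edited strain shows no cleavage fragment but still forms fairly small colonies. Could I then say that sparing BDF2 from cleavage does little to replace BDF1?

Colony size in this assay reflects how well BDF2 supports cells that depend on it, after every route of RNA decay has taken its share. Your blot for the fragment follows only one route. The synonymous hairpin edit leaves no detectable Rnt1p product, but it creates a 3′ splice site that the cell uses, and it rescues less in 0.6 M NaCl than a four-codon deletion. Small colonies would therefore not justify your conclusion.

Start by deleting four codons in frame at the hairpin tip in your BDF1 knockout, and confirm the edit by sequencing. This choice matters most.

Next, plate the deletion strain beside the unedited knockout and a strain with BDF1 intact, both with and without 0.6 M NaCl. Use your probe to check cleavage and full-length BDF2 RNA under the same conditions.

If you make the synonymous allele too, put it on the same plates. Examine the edit and its flanks for new 3′ splice site motifs just after a pyrimidine-rich tract. To find the junctions it forms, run RT-PCR from upstream of the 5′ splice site to beyond the edit and sequence the products.

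Leave that 5′ splice site intact. Disabling it lifts the substitution's rescue to about that of the deletion, but it also blocks native spliceosome-mediated decay, so you would no longer be testing cleavage alone. Stay at 0.6 M as well, because growth in 1.2 M NaCl requires both routes to be blocked.

You may ask whether this is certain to work. You can rely on the deletion giving substantial rescue at 0.6 M, and on the synonymous edit's new splice site being used. The explanation for the gap is less secure. Extra decay through the new site is the likely cause, but the deletion might also change Bdf2's stability or activity. Go ahead with the deletion, and judge compensation from that strain.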